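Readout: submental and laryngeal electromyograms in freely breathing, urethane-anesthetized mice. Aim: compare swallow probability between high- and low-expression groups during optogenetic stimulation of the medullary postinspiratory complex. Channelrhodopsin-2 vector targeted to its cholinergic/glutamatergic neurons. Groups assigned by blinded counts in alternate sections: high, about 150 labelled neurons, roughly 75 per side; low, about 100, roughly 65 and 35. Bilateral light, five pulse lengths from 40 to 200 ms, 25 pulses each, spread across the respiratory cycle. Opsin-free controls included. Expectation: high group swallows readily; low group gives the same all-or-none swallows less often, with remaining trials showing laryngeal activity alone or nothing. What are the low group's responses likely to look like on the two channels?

A swallow is a patterned event, so once it is triggered I expect an ordered submental and laryngeal sequence whose duration is largely independent of the light pulse. If fewer labelled neurons simply meant fewer threshold crossings, the expectation would follow. Urethane is common to both groups, pulses are spread across respiratory phases, and opsin-free mice cover light and heating artefacts, so those shouldn't separate the groups.

But do the groups differ only in total count? Going from 150 to 100 sounds like losing a third of the drive. By side, it is 75 to 65 and 75 to 35, so one side is nearly unchanged and the other is more than halved. Bilateral light therefore gives balanced input in the high group and almost two-to-one input in the low group.

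Could the stronger side suffice? Stimulating one superior laryngeal nerve can evoke a swallow, so that is possible. However, that nerve is a powerful, direct input to the swallow generator, and I can't assume the same of a few dozen neurons in a coordinating region. If triggering depends on summation across sides, the low group could stay below threshold on nearly every trial. Longer pulses might compensate partly, but they cannot recruit cells without opsin.

What would I record below threshold? About 100 neurons are still being driven, and this region can recruit upper-airway motor output without a swallow. The all-or-none rule belongs to the swallow generator and doesn't constrain that output. Nor does anything confine it to the larynx, so submental muscles could respond as well. Such activity should follow the stimulus, starting with the light and growing or lengthening with the pulse. That affects scoring: bursts on both channels might reliably mean a swallow in the high group yet mean something else in the low group. Opsin-free controls wouldn't expose this, but the fivefold range of pulse lengths should.

The counts can't establish the threshold, so occasional true swallows remain possible. Still, my best expectation is that the low group will mostly show graded, light-locked, non-swallow activity, probably on both channels, with few or no normal swallows. I would classify responses by burst sequence and dependence on pulse length before calculating swallow probability.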